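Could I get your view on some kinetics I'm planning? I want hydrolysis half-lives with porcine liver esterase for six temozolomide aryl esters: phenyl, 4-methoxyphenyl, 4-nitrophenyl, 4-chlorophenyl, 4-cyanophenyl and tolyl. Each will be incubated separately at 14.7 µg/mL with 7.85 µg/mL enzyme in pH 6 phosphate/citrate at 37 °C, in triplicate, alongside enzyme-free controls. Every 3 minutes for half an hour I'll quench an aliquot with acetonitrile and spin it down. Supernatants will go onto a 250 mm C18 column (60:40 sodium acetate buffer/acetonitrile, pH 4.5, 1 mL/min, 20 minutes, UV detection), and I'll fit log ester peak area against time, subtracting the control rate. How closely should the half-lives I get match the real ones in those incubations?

Let's follow the ester. In the tube, roughly 50 µM of it becomes temozolomide acid and a phenol, or opens its tetrazinone ring. Ring opening is slow at pH 6, and our control captures it along with spontaneous hydrolysis.

At the quench, excess acetonitrile should stop the enzyme and keep the ester dissolved, leaving little in the tiny protein pellet. Constant fractional losses leave our slope unchanged. Vials may then queue for hours, but chilled, mildly acidic extracts should lose little, which reinjecting one will confirm.

On the column, could a product hide under the ester? A comparably absorbing one would flatten our decay badly. However, the ionized acid elutes near the front, and the esters should generally be retained longer than their phenols. We have only one such pair to separate per run on a long column. Near 325 nm, only 4-nitrophenol absorbs appreciably, and injecting its standard settles that case.

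We should therefore expect a close match, roughly within 10–20%, provided several points precede the ester's disappearance. Half-lives below about three minutes would need earlier sampling. Subtracting the control rate gives the enzymatic half-life, while the unsubtracted slope gives the ester's overall half-life in the incubation.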